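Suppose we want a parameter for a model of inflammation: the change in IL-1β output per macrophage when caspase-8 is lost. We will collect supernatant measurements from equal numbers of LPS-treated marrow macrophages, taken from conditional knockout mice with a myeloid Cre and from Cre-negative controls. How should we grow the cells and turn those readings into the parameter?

Let W be output per normal cell, K output per deficient cell, and f the fraction that is deficient. If cells contribute independently, the knockout culture averages Y = fK + (1 − f)W. The desired change is therefore K − W = (Y − W)/f.

This imposes two requirements. First, f must be measured in the final cells, since a small f makes even a large effect look absent. Flox/null marrow in L929 medium has failed to give deficient macrophages, for reasons not established, so the mouse's genotype cannot supply f.

Second, K must be measured with RIPK signaling intact. Necrostatin-1 or Ripk3 deletion suppresses ATP-independent IL-1β secretion, substituting a different K that no division will correct.

Flox/flox marrow in 100 ng/mL M-CSF can meet both requirements, although it is not a proven improvement and results differ between labs. Pilot it, checking day-7 yield, residual floxed allele, caspase-8 protein, and LDH before and after LPS. Fit the parameter from unrescued cultures only if yield is good, f is near one and death is modest.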